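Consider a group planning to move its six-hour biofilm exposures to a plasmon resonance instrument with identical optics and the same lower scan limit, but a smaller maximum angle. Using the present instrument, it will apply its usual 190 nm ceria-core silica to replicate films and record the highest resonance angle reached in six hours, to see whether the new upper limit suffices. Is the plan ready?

The angle combines opposing contributions, so one process can hide another. Under a biofilm it can fall for about eight hours despite particle entry, probably through loosening near the gold. Early penetration is therefore better judged by minimum reflectivity than by angle or by the faint, sometimes vanishing waveguide feature.

That error arises only when angle stands in for particle arrival. Here the dip's position is itself the quantity wanted. An early fall may well occur, but it will occur on either instrument, and cannot carry the dip past an upper limit. Run the plan unchanged, and compare the highest angle with the new limit.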